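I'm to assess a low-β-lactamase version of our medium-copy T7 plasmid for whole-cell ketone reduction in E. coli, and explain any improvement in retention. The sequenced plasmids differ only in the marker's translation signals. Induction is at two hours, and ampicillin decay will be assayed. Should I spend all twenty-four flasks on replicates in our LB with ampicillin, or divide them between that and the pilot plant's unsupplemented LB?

A stray mutation in the origin would be the usual worry, but the sequences dispose of it.

What bothers me is that one genetic difference can still mean two physiological differences. If both are present in every replicate, repetition only sharpens my estimate of their combined effect. It never apportions it, and I'll be tempted to award it all to whichever I happened to assay.

I'd be assaying drug survival, while the saving in enzyme synthesis went unseen. With every flask containing ampicillin, I could produce beautiful error bars and tell the plant that this plasmid works by prolonging selection. They would reasonably pass it over.

That would probably be a loss to them. In induced T7 cultures, turning down β-lactamase buys about the same extra retention whether ampicillin is there or not. My instinct says that a marker costs nothing beside all that reductase, but reduced burden is the best explanation available.

I'll divide the flasks, because the plant's medium is the control that any claim about selection requires. Two plasmids, two media, and induced or uninduced make eight conditions in triplicate. I'll plate on plain and selective agar at induction, at three and six hours, and overnight, first checking that 20 µg/mL kills the host and spares both carriers. Then I'll work out new minus original for each medium. A smaller gain in unsupplemented LB would give selection some credit. With equal gains, I'll write "independent of selection, probably lower marker burden" and list drug stability separately.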